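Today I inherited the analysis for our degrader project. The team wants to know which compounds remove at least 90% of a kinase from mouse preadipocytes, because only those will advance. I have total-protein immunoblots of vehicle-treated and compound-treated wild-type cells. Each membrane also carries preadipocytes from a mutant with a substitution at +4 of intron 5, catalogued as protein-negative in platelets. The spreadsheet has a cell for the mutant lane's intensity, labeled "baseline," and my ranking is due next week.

Ordinarily I would subtract the mutant lane as background, but that would inflate degradation if the lane contains real kinase. This mutation spares the coding exons and the two critical donor bases, and the only claim of absence concerns platelets. I should assume that preadipocytes make some protein. GCN2 Atchoum is a reminder, since its fibroblasts have the protein with or without UV although macrophages reportedly lack it.

The error could change our decision. If the mutant retains a fraction r and a treated sample retains t, the spreadsheet reports (t − r)/(1 − r) as remaining. Were r one fifth, a compound leaving a quarter of the kinase would appear to remove about 94% and wrongly advance.

My priority is therefore to get validated deletion preadipocytes and establish the true baseline. I will run them beside wild-type and intron-mutant cells, resting and stimulated, all lysed directly in denaturing buffer.

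Before that, I will map our epitope against the possible splice products. An in-frame skip costs only about 0.11 kDa per codon, so shortened protein could sit inside the same quantification box.

I will use separate membranes for total and phosphorylated kinase. An empty phospho lane would not establish absence, and reprobing after peroxide could understate the total because the earlier antibody stays bound.

If the band occurs in wild type and mutant but not the deletion, it is residual kinase. I will estimate r by dividing the mutant's loading-corrected signal by the wild type's. If all three have it, I need to address cross-reactivity before ranking anything.

With residual kinase confirmed, I will rerun the compound samples beside the deletion and use loading-corrected signals in this formula:

Fraction removed = 1 − (treated − deletion)/(vehicle − deletion).

I have no direct evidence yet that this allele leaks, and some splice mutants are true nulls. If it matches the deletion's blank with our antibody, I can keep the existing baseline.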